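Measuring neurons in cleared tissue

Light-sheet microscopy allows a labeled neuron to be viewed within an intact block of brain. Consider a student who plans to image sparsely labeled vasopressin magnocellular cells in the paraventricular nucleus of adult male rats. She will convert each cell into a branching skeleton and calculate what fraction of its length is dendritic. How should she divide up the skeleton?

Each process must be judged over its full path. Such a neuron can have several axon-like processes rooted in its soma or proximal dendrites, so subtracting one axon can overstate the dendritic fraction. The student should distinguish pituitary-bound main axons, their collaterals, and independent fibers that travel far at uniform thickness or form extensive, finely beaded arbors. The last group is termed axon-like because its axonal identity awaits proof. Other short, finely beaded processes remain ambiguous. She should count each class separately, then calculate the dendritic fraction from ordinary dendrites, with and without the ambiguous lengths.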